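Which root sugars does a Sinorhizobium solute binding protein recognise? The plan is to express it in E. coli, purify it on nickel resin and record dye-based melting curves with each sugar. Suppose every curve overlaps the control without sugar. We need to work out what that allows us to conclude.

Each reading is ΔTm = Tm(preparation + sugar) − Tm(preparation), where Tm is melting temperature. Both terms include whatever survived purification, possibly host ligand or an interfering substance. Zero therefore describes this preparation and cannot exclude binding. Theory predicts that excess ligand stabilises even loaded protein, yet a flat response can become roughly 10 °C after exhaustive dialysis. That rests on thin evidence, chiefly one recombinant Pseudomonas arginine binder, so here it is a risk to test. Run four consecutive, strongly agitated dialyses, then remeasure both terms before rejecting any sugar.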